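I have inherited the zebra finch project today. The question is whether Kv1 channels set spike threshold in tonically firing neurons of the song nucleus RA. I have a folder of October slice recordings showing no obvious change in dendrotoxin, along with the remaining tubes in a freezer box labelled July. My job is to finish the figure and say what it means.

July to October worries me, because dissolved dendrotoxin may fade even when frozen. The four-week guideline is weakly supported, so I will test directly, perfusing a leftover through our rig onto rodent Purkinje cells and watching for increased spontaneous inhibitory currents. If nothing happens, October is inconclusive and I need fresh toxin. More birds would not fix that.

I could also be chasing merely 1.5 to 4 mV. I will compare thresholds with interspike voltage returned to baseline by steady current, since depolarization can hide the decrease.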